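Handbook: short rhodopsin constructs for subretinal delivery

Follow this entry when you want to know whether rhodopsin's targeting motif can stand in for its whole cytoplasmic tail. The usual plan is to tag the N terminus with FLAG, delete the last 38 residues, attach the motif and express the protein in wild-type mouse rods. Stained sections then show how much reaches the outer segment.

In these rods, tailless rhodopsin reaches the outer segment only with both its motif and the lysine flanking the last transmembrane helix. This deletion removes that lysine, making a working motif look inactive.

1. Build the truncation with and without the motif, to set the baseline.
2. Build both again with the lysine restored, to separate the two contributions.
3. Measure each construct's outer segment fraction, because rescue is partial. Expect about a third with lysine plus motif.
4. Judge the motif by comparing lysine plus motif with lysine alone, since only the motif differs.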